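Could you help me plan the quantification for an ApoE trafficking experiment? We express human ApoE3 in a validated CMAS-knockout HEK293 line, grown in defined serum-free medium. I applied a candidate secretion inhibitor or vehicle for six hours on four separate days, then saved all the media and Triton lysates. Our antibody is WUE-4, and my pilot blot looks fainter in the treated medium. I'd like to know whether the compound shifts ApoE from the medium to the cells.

You can quantify these samples by standard densitometry. The concern with WUE-4 arises when sialylation differs between compartments or treatments, because sialylated ApoE gives a weaker signal even after SDS-PAGE. Such comparisons need paired neuraminidase and mock digests. Your cells, however, lack CMAS, which makes the activated sialic acid that sialyltransferases require. Their ApoE is unsialylated with or without the compound, so you can omit digestion.

Here is how I would proceed.

1. Record the total volume of every medium and lysate. This bookkeeping matters most, since a lane usually holds very different fractions of the two.
2. Run serial dilutions of a strong sample of each type to find loads that respond linearly. If the medium is too dilute, use a 10 kDa concentrator and measure recovery.
3. Heat the samples in reducing SDS buffer. Keep all samples from a given day on the same gel, and include material from cells without the ApoE construct to assess background.
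4. Check transfer with a total protein stain, probe with WUE-4, and sum the background-subtracted ApoE signal in each lane.
5. Multiply each signal by total sample volume / sample volume loaded, allowing for any concentration step. Call the resulting medium value M and the cellular value C.
6. Calculate M / (M + C) for each culture. Compare compound with vehicle within each day, treating the days as your four replicates.
7. Examine M + C relative to total cell protein, and check viability under the same dosing conditions.

A lower medium fraction with a steady total would support retention in the cells. A falling total would lead me to investigate synthesis, degradation or toxicity as well. Reuptake also affects what accumulates in six hours, so a claim about secretion rate would need a kinetic experiment. For your present question, you can read a reproducibly weaker medium band as less ApoE.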